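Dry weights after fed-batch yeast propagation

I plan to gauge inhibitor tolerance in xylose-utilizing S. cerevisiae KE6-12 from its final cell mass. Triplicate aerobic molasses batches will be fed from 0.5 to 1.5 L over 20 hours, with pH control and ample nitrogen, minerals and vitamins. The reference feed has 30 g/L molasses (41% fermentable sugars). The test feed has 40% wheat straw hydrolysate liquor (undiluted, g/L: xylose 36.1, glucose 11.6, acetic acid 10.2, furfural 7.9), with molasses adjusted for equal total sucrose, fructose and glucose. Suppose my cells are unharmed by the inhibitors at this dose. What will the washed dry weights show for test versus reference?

Your sugar matching leaves out xylose, which KE6-12 can grow on. Each litre of feed supplies about 12.3 g of matched sugars, but the test feed adds 14.4 g of xylose, more than doubling the total, plus about 4 g of respirable acetate. Slow aerobic feeding keeps glucose low, favouring consumption of both.

At roughly 0.5 g of cells per gram of sugar, the reference feed yields about 6 g, versus perhaps 9–13 g for the test, depending on xylose uptake. That surplus could conceal real inhibition, so add matching xylose to the reference and measure residual sugars.

The test dry weights will be clearly higher because those cultures received more food.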